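Two neurons that flash equally in calcium imaging might seem to be firing equally. In mouse hippocampal slices, however, cells that have induced the gene Fos yield less fluorescence per spike, and nobody knows why. Their neighbours look relatively busier than they are. An indirect signal depends on the thing producing it as well as on the event being measured.

Exercise

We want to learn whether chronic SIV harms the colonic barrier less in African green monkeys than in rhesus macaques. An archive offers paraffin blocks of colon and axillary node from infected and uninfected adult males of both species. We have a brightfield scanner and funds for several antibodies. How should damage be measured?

Solution

The obvious choice is lamina propria staining for lipopolysaccharide (LPS) and myeloperoxidase (MPO). But staining is to leakage as fluorescence is to spikes, and species, like cell classes, may differ in the conversion. Limited evidence puts healthy green monkeys above healthy rhesus, and level with some chronically infected rhesus, despite sound epithelium and nearly LPS-free nodes. Raw values would exaggerate their damage.

Spikes can be triggered for calibration, whereas archived tissue offers no known leak. Instead, average 9–12 fields at 200× per animal and compare infected with uninfected within each species. Measure the percentage of epithelial length damaged using claudin-3, and stain the nodes for LPS and E. coli. Rank the species on change, breaks and spread.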